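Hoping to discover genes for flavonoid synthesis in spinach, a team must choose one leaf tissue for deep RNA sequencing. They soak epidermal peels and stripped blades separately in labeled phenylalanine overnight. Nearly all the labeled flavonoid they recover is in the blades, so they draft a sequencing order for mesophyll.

Ordering now could mean sequencing the wrong tissue and missing the genes.

**1. Why might the peels mislead?** Isolated epidermis can lose its products within hours and appear inactive. This happens in lupin. Check spinach by comparing unlabeled flavonoids before and after soaking.

**2. What should replace the soaking?** Feed whole leaves through their petioles, peel only at each timed harvest and freeze immediately.

**3. Which tissue should be sequenced?** Choose the early leader in labeled product and percent labeling, provided precursor supply cannot explain its lead and imaging agrees.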